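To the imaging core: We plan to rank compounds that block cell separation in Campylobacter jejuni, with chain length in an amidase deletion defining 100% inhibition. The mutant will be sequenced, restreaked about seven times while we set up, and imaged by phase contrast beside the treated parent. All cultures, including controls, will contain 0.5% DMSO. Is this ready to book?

Solvent effects are the usual concern, but your matched DMSO controls cover those.

My hesitation is that the top of your scale is set by a defective strain that will be grown repeatedly before use. A living standard can drift toward normal, and it can do so without any mutation that sequencing detects.

This particular mutant can grow much better and lose its longest chains within about five passages, for unknown reasons. After seven, your 100% mark may represent quite modest chaining. Partial inhibitors would then look complete, and a compound that produces longer chains than the deletion might be wrongly rejected as acting on something else.

Before booking, please freeze several independent mutants at isolation, including tiny or tacky colonies, and count the passages used in construction. Carry the isolates and parent through at least your seven passages, freezing intermediates. Then bring us early and late stocks with minimal regrowth on plates. We will mount them gently and compare whole chain-length distributions, clumps included. If the longest chains disappear, set your scale with the earliest stock and start each run from it, however clean the later genome looks.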